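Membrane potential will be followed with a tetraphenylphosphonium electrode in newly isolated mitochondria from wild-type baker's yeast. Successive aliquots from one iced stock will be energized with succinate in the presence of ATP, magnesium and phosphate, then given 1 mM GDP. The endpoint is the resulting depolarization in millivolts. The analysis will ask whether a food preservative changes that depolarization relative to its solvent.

The earliest recording will be untreated and reported apart from the comparison. GDP can depolarize fresh mitochondria by roughly 20 mV once, then by only about 4 mV for hours, so counterbalancing would still leave one group inflated. After 15–30 minutes, solvent recordings will be repeated until two successive depolarizations match within normal repeatability. Only subsequent recordings, with preservative and solvent interleaved in balanced order, will be averaged. A last solvent recording will check stability. These expectations come from a single laboratory and strain, so each preparation must demonstrate its own plateau.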